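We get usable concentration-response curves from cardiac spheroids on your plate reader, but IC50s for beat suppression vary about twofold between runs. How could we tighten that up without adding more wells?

Twofold between runs is fairly normal for cardiac spheroids, but you can often narrow it. I'd start with temperature and timing, and work down this list:

1. Equilibrate plates at 37 °C for 15 to 30 minutes, with CO2 control or HEPES buffering, and fix the interval from dosing to reading. Beating is very sensitive to temperature and pH.
2. Standardize cell lot, spheroid size, age and time since feeding. Keep serum or albumin constant because it changes free drug concentration, and fix the loading time for any calcium dye.
3. Make dilutions fresh from single-use stocks, serially in DMSO, with matched final DMSO around 0.1%. Hydrophobic compounds are easily lost to plastic in aqueous dilutions.
4. Normalize each well to its own baseline, then to time-matched vehicle, and exclude irregular beaters using preset criteria. Record for 30 to 60 seconds so slow rates are measured properly.
5. Move wells from the plateaus to the steep region, keeping both ends anchored, and use the same fitting constraints every run.

To find your main source, compare compounds across existing runs. If their IC50s shift together or track baseline rate, suspect the cells or environment. If they shift independently, suspect dilution or fitting.

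Should the spread persist, report geometric means from at least three runs, or potency relative to a compound already on every plate.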